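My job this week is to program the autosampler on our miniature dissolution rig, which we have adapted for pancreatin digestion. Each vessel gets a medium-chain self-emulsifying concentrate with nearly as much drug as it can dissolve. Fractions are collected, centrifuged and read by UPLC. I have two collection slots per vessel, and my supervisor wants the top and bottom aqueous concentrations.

I will set one slot just before enzyme addition and the other about 5 minutes after it, collecting straight into lipase inhibitor. Undigested fine droplets stay in the supernatant, so the first should be my top value. Early digestion can drive drug into dense oil and precipitate, from which it partly returns, so an end-of-run fraction could overstate the bottom. After spinning, I must avoid the oil above the pellet. Evidence for this timing is limited to one acid and its salts, so I will check it with one manually sampled time course.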